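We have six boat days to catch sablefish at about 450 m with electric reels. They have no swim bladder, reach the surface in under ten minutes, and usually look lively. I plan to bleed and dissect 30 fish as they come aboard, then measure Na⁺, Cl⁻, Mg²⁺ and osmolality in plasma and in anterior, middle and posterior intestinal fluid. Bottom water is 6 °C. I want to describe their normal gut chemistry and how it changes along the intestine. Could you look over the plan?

Keep most of the fish alive, let them recover at 6 °C, and take your resting values from those animals. Reeling a fish upward probably forces seawater into its intestine, even without a swim bladder. This raises anterior Na⁺, Cl⁻ and osmolality and dilutes Mg²⁺, producing a profile that resembles progressive absorption. Fast dissection cannot undo something that happened on the line.

1. Move about 20 fish straight into aerated seawater at bottom temperature. Sample the other ten on deck as a capture-affected comparison.
2. Hold the live fish quietly. About nine days to seven weeks is workable, but the minimum is unknown, so spread sampling over several dates and check that values level off.
3. Stop feeding and handling at least four days before sampling. Record gut contents in both groups, since their feeding will differ too.
4. Draw blood, euthanise, and drain each intestinal segment separately. Remove solids and process all samples identically.
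5. Test group, segment and their interaction, with fish as a random effect. A salt gradient confined to deck fish points towards capture.
6. Compare each fish's gut osmolality with its own plasma. They should nearly match at rest. An anterior excess near 100 mOsm/kg, with high Na⁺ and low Mg²⁺, suggests intrusion.
7. Estimate the seawater fraction roughly from anterior Na⁺ as (deck − recovered)/(seawater − recovered).

Use recovered fish for resting plasma values as well, because capture can raise plasma osmolality. If you can spare some, chase them through progressively warmer water for the length of an ascent, then sample blood and gut fluid. This tests exertion and warming, although it leaves out dragging.

Confirm on the first trip that your fish survive holding. When you write up, say that recovery took place at surface pressure, so a real effect of depth remains possible.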